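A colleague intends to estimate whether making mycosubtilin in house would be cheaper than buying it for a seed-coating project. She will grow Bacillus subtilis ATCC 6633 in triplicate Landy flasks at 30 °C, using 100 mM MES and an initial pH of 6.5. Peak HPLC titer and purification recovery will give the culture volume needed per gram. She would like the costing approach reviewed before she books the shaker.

The calculation is sound, but the medium would distort its main input. Under these conditions, MES delivers around one sixth of the mycosubtilin available with 100 mM MOPS. At equal recovery, she would budget for roughly six times too much culture and might reject an affordable process. She should substitute MOPS at 20.9 g/L of the free acid and keep the initial pH at 6.5.

Why MES does this is only partly understood. The two buffers allow somewhat different pH drift, which may account for some of the gap. It cannot account for everything, since the MES reagent also inhibits production when pH is fixed. Whether the molecule itself or an impurity is to blame remains unresolved, as does whether other lots carry the same penalty. Buying a purer grade is therefore no assured solution.

None of this alters the recommendation, because omitting the reagent avoids either culprit. She should measure titer and recovery from MOPS cultures and base the decision to make or buy on those figures.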